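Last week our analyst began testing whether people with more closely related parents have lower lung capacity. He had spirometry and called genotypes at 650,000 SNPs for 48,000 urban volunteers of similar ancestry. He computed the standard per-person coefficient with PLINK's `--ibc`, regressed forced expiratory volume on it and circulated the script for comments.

This probably understates the effect. Rare recessives appear to drive inbreeding depression, so chance homozygosity at common SNPs adds noise to his coefficient, F_UNI, especially in outbred volunteers. He should use F_ROH: sum each person's autosomal runs of homozygosity over 1,500 kb and divide by 3,000,000 kb. He should then refit with age, sex and at least ten principal components. Expect his original slope to be about var(F_ROH)/var(F_UNI) times the new one. Evidence across labs is mixed, so he should also fit both together and see whether F_ROH carries the effect.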